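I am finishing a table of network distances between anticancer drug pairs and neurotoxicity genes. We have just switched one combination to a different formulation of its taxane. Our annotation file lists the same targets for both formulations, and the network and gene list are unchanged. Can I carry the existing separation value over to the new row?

Yes, you can. Separation misleads when pairs with different targets are ranked for risk, because synergistic pairs without warnings often lie nearer toxicity genes. Your two rows share one target set, and you are simply recording its position. Confirm that the pooled identifiers match, then copy the value, since every between-set and within-set distance in s = d_AB − (d_AA + d_BB)/2 is unchanged. Network propagation would also treat the rows identically, so it adds nothing here. Note in the table that the value describes targets and does not reflect formulation or exposure.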